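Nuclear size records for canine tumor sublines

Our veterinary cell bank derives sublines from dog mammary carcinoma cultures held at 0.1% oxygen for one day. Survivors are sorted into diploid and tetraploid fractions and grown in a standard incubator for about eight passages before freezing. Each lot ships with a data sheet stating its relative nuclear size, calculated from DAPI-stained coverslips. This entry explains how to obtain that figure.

Most people would first divide the tetraploid lot's nuclear area by that of its diploid sibling. However, diploids sorted after severe hypoxia can develop enlarged nuclei during expansion, so two enlarged lots may give a ratio near one.

1. Sort both fractions from a never-hypoxic culture too, because sorting does not erase exposure. Use a G1 reporter in all sorts to keep diploid G2/M cells out of the tetraploid gate.
2. Image all four fractions and the parental line after sorting, every few passages, and at freezing. Early images reveal which fraction moved and whether the reference held steady.
3. Calculate log2(area / reference median) against never-hypoxic diploids of the same passage. This matters most, since an enlarged reference conceals the effect.
4. Record each lot's median ratio and the share above the reference's 95th percentile, which catches partial shifts.
5. Check purity at sorting and DNA content at freezing, and repeat the sort, because stray tetraploids can overgrow a lot.

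Evidence for this drift is limited to one human sarcoma line. Step 2 tests whether it occurs in our dog cells.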